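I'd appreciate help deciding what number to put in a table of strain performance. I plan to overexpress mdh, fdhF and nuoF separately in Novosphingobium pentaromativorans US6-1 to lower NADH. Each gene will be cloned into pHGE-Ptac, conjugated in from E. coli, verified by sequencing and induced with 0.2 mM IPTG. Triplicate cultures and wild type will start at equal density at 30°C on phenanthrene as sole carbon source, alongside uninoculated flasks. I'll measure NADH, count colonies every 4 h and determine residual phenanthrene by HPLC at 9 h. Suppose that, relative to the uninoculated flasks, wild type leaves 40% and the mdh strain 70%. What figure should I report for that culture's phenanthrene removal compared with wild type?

Report the mdh culture's phenanthrene removal as 50% of wild type at 9 h. Wild type removed 100 − 40 = 60% of the phenanthrene, the mdh strain removed 100 − 70 = 30%, and 30 divided by 60 is 0.50. In absolute terms, that is 30 percentage points less removal.

Because both residuals are expressed relative to the uninoculated flasks, abiotic losses such as volatilisation are already allowed for. The cultures also start at equal density and run for the same time, so their removal can be compared directly.

Carrying the plasmid and overproducing an enzyme could slow growth, leaving fewer cells to consume phenanthrene. That would matter if you were claiming that each cell degrades it more slowly, or that lower NADH is the cause. Your table, however, describes how much the culture removed, and any growth burden is part of that strain's performance. It removed half as much whatever the mechanism, so the figure needs no correction for growth.

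I would head the column "Phenanthrene removal at 9 h (% of wild type)" and enter 100 for wild type and 50 for the mdh strain. Put the underlying removals of 60% and 30% in an adjacent column with standard deviations from the triplicates, and footnote the equal starting density, 30°C, 0.2 mM IPTG and normalisation to uninoculated flasks.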